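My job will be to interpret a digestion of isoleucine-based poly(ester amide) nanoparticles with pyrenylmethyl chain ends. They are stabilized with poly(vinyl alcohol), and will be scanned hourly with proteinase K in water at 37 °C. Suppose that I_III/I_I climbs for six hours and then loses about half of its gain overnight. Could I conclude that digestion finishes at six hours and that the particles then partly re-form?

Both claims treat a reporter of local surroundings as a gauge of how much material is left. But a reporter responds to whatever happens to be next to it, and the products of a reaction can change that as well. Its turning point needn't be the end of the reaction, and a move towards its old value needn't mean a return to the old state.

Here the reporter is pyrene, and the late decline may come from fragments aggregating, though that isn't established. What is known is that the light-scattering count rate is still around 30% of its starting value when the ratio peaks. I would be declaring completion too early, and then claiming a recovery for which I had no evidence.

That curve would be ordinary degradation for these particles. They begin at about 0.61, close to pyrene in water, rise to 0.67–0.69, and can drop back to around 0.65. I'll plot the change from the intact baseline, check that enzyme-free controls lack the rise, and report six hours as the time to peak, for comparing rates with other polymers. I won't convert any ratio into percent degraded. To see how much scattering remains, I'll run dynamic light scattering in parallel at fixed detector settings, and I'll confirm cleavage by mass spectrometry.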